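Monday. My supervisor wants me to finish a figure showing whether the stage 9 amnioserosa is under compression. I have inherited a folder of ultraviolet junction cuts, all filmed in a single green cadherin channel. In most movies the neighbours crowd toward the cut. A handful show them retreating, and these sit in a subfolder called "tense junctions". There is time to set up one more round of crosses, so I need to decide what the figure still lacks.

What it lacks is any record of where the nuclei were. Amnioserosa cells are thin and overlapping, so a nucleus often lies under a junction, sometimes reaching in from next door. Nuclear hits correlate with outward movement here. That subfolder could hold nothing but accidental hits, and accepting its name would weaken the apparent compression. I will relabel it "unexplained, possibly artefactual".

The crosses must bring in histone-RFP. Then my routine will be as follows.

1. I measure the damaged zone in trial shots to set a safety margin.
2. I take a two-colour stack through the full nuclear depth just before firing, and select a junction with that margin free of nuclei.
3. In other embryos, I aim over a nucleus on purpose. Neither the mechanism nor the frequency of the effect is established, so I want my own comparison.
4. I repeat the stack after cutting, and a labmate calls hits without knowing which way things moved.
5. I compare 3 µm projections at one second before and five seconds after the cut by particle image velocimetry, using a 3 µm interrogation window and a 6 µm search window. The weakest tenth of vectors is discarded.
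6. With the cut at c, I classify each vector v at p as inward when cos θ = v·(c−p)/(|v||c−p|) exceeds zero, then plot speed and inward fraction by embryo.
7. I process uncut amnioserosa, which should hardly shift, and a tensed epidermal cable, which should recoil, identically.

The key panel will show direction against nuclear damage. Retreat with nuclei unharmed would reopen the case for local tension.

I also want straight, curved and tricellular junctions compared, plus live side views to look for bulging. The legend must admit that cuts can dismantle microtubules throughout the ablated cells, letting neighbours push in, and that this timing alone cannot rule out leakage or wound contraction.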